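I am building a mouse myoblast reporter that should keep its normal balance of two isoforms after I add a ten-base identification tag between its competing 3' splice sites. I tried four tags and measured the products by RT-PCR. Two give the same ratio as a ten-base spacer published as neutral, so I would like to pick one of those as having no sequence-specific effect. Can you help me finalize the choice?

Matching that spacer does not yet qualify either tag. If it was designed only to avoid exonic enhancers and silencers, it may harbor a short intronic element. In this position, such elements tend to reduce use of the intron-proximal acceptor, so you could be selecting precisely the two tags that repress it equally well.

Start by scanning the spacer and tags, with their junctions, against both exonic motif classes and conserved intronic elements. Include every variant in each family. Should you lack an intronic list, derive one from mammalian alignments of the 400 intronic bases on either side of internal exons. Keep words of five to seven bases that are conserved more often than equally long words, with Bonferroni-corrected chi-squared p below 0.001.

Put most of your effort into a broader reference. Make six to nine unrelated ten-base spacers, scan them likewise, and run three myoblast transfections of each alongside the tags and original spacer. You need several because a clean scan cannot guarantee an inactive sequence.

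Express each result as distal / (distal + proximal), and inspect the spacers first. Move one out of the control group only when it has a motif and deviates in the predicted direction. Record that change, and continue to show any outlier you cannot explain.

Next, compare each tag with the remaining spacers' mean by t test at p below 0.01. Check which differences persist against the most suppressive remaining spacer. Choose a motif-free tag close to the mean relative to the scatter among spacers, since a nonsignificant test alone does not show equivalence. If the original spacer proves suppressive, its two matching tags may be too.

Support for this directional tendency comes from limited work in human cells. Cell type and neighboring sequence can change it, so make these measurements in your final construct.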